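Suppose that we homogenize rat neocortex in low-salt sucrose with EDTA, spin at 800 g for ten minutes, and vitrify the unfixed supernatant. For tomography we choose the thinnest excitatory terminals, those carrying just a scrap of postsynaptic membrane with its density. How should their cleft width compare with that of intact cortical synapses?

Shrinkage comes to mind first, but this material is neither fixed nor dehydrated. What matters more is that a gap is being measured after most of the structure on one side has been torn away. Continued attachment shows that some links survive, but those links need not hold the original distance.

By choosing thin objects, we select terminals whose partner is an open patch. The direction of any error has to come from experience with hippocampus, which suggests that we would credit the cortex with too wide a cleft.

In similarly prepared hippocampal material, such clefts can measure about 40 nm against 31 nm in intact synapses, some 30% more, although the density looks normal. Terminals with a sealed postsynaptic compartment measure about 32 nm. The evidence is slight, so for cortex, widening is a suspicion to test. Image the bulkier sealed terminals on the same grids, report them separately, and compare them with intact cortical synapses. If the suspicion holds, the open class should be wider in each preparation.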